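Anyone using Cas13 to cut cytoplasmic RNA would assume that exporting the enzyme from the nucleus is enough. However, the guide RNAs that direct it stay mostly nuclear when made from the customary U6 promoter, so good guides can look useless.

Likewise, a two-part fluorescent NADPH sensor with a long linker is made in cells but fails to accumulate in mitochondria, despite carrying a suitable targeting peptide. A shorter linker gets it there, for unknown reasons. In both cases, successful production conceals unsuccessful delivery.

**Exercise**

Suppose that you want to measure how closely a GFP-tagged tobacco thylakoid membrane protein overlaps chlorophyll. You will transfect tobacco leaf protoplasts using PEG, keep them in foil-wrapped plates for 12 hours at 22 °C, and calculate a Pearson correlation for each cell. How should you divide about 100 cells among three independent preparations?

**Solution**

Like the guide and the sensor, the fusion can be abundant without having arrived. If it halts in the stroma, every preparation will underestimate its normal overlap, and replication will only strengthen a false assignment.

The remedy here concerns incubation rather than construct design. In Arabidopsis protoplasts, the thylakoid protein SCY1 remains stromal in darkness and reaches thylakoids in light, probably because illumination strengthens the proton motive force needed for insertion. For your tobacco protein this is a suspicion, so spend the cells on testing it.

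Split each preparation between wrapped and illuminated plates, timing the 12 hours to the donor plants' day. Score about 16 cells per plate, and check separately that a stromal marker stays distinct from chlorophyll. If overlap rises in light, report the illuminated value. If the plates agree, either condition will serve.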